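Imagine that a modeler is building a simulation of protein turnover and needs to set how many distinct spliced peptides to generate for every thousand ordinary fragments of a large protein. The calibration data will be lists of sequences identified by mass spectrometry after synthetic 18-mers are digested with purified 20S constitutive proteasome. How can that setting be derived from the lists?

At only 18 residues, the calibration substrates will leave an original end on many products, which a large protein rarely does.

If a share p of distinct products is spliced, there are R = 1,000p/(1 − p) spliced sequences per thousand ordinary ones. The observed p is a weighted average of about 1/2 for end-bearing products and 1/8 for internal products. For 18-mers it lies near the former, sending R toward 1,000. For a protein it lies near the latter, giving about 140. Pooling would inflate the setting severalfold.

To obtain the right input, subtract enzyme-free products. Fragments cut from faulty synthetic chains survive that subtraction, so also remove products sharing junctions with impurities in the undigested material, and check key ones using an independent synthesis. Require eight residues of every product. Class as terminal anything containing residue 1 or 18, in either splice partner, and tabulate the two classes separately.

Set R to 1,000 times your internal spliced count divided by your internal non-spliced count.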